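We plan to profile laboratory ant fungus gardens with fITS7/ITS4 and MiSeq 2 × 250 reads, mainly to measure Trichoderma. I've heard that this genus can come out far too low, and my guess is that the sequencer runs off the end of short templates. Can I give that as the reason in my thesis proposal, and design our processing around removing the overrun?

You can offer it as a possibility, but you can't state it as the cause. Running past short templates is unproven, and a motif that is hard to sequence could also be responsible.

The effect itself you can state flatly. With your primers and platform, Trichoderma forward reads fall from about Phred 35 to 25 near base 125. Their poor tails make pairs fail filtering and merging, so standard DADA2 processing can miss the genus even in its own pure DNA.

Design the processing around the drop in quality, since removing only overrun would stake your result on the guess. Put every sample's raw reads through Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20. Next remove primers, apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, denoise and merge. Expect the share of Trichoderma pairs that merge to climb from nearly zero to roughly four in five.

In the proposal, write: "Trichoderma reads decline abruptly in quality, possibly because sequencing continues beyond short templates. We will therefore window-trim all raw reads before filtering."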